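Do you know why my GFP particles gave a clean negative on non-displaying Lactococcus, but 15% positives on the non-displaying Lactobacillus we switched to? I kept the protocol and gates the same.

My best bet is that the Lactobacillus really binds your particles through its own surface. Many strains carry lectins, mucus-binding proteins, pili or S-layers that make them stickier than laboratory Lactococcus. However, the old gates may not suit the new organism, so check that first.

Run the Lactobacillus through the protocol without particles, alongside a stained sample and particles alone. If the unstained cells still give about 15%, you're seeing autofluorescence or larger rods and chains crossing the old threshold. Wash off the MRS thoroughly, gate singlets using pulse width, and reset the cutoff so that 0.5 to 1% of unstained cells are positive. The particle-only tube shows whether free particles or aggregates fall in your bacterial gate.

If the positives need both cells and particles, look under the microscope. Spots on single cells indicate adhesion, whereas fluorescence inside clumps suggests trapping, which should improve with thorough pipetting, fewer cells and a tighter singlet gate. Add propidium iodide to one sample too. If the positives are mostly damaged cells, gate them out and use a fresh exponential culture.

For adhesion, block for 30 minutes with 1 to 2% BSA or 0.5% casein, keep the blocker in during binding, and try 300 mM NaCl in the washes. If the particles are enveloped and made in mammalian cells, their glycoproteins may be binding bacterial lectins, which BSA won't block. Compare binding with and without 50 mM methyl-α-D-mannopyranoside as a competitor, unless your binder recognises mannose. Some strains may need a different sugar. Check that the suspension is near pH 7.4, since residual acid can encourage sticking. Titrate the particles down in threefold steps, and avoid detergent if they have a membrane. If you have unlabelled particles lacking the target, preincubating with a tenfold excess is often a useful block.

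Test each change on displaying cells too, and choose the best ratio of displaying to control fluorescence. GFP particles lacking the target make a good extra control, because similar sticking shows that the carrier is responsible. They can stick more than target-bearing particles, though, so subtract the signal from non-displaying cells with target-bearing particles when estimating capture. If the background won't shift and obscures your signal, try another Lactobacillus strain or keep Lactococcus for the binding assay.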